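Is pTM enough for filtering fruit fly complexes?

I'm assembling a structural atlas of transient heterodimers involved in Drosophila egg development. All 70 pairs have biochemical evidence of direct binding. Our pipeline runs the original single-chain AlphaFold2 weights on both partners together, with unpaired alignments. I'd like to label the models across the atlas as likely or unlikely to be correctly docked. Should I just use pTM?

Use interface energy first and pTM as support. Confidence can confuse roughly correct poses with wrong ones, whereas energy separates them better, probably because misdocked chains often make little contact. Remove clashes with Rosetta FastRelax, keeping backbone and side chains constrained to their input coordinates with ramping off. Then calculate cross-interface binding energy in InterfaceAnalyzer with REF15. Label models at about −16 Rosetta units or lower as likely, even when pTM is unremarkable. Success varies between labs, so check both the advantage and the cutoff on similar complexes of known structure.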